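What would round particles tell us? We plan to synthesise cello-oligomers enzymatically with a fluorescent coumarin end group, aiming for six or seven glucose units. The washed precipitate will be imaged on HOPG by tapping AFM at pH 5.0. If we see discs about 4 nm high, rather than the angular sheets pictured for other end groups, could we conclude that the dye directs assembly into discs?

Best answer: You would be crediting a shape to the molecule after seeing it against only one surface. Where small units pack into a larger object, the support may alter that packing, or hold a minority form while the rest washes away. The observed shape then has two possible sources.

In your case, those are the dye and the graphite, and you risk claiming a new structure that depends on the mounting. Sheets with p-nitrophenyl ends appear as soft, poorly tracked circles on graphite, yet as rigid sheets on mica, with only about 0.5 nm between their heights. Your sensible thickness would therefore settle nothing about shape. The evidence is thin and doesn't cover coumarin, so treat this as a suspicion.

To test it, divide one batch between HOPG and freshly cleaved mica. Start from the mica preparation that works for p-nitrophenyl sheets: 60 µL at about 4 mg/mL on 1 cm², dried in air for 16 hours, rinsed and rehydrated in acetate. Prepare the HOPG identically, so that only the support differs. Stable discs on both would make your idea worth pursuing. If mica shows rigid sheets instead, drop the claim and take your outlines and widths from mica.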